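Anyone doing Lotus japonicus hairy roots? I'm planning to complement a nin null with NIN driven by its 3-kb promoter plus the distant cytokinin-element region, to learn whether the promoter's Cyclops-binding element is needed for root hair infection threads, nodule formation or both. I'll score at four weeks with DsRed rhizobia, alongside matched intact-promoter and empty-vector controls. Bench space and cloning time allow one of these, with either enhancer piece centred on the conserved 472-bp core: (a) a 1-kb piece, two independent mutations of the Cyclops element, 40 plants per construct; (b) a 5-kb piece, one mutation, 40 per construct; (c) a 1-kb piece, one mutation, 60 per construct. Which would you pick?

Every conclusion here depends on the intact construct rescuing the nin null. If it restores infection threads but few or no nodules, a mutated version without nodules tells me nothing about the Cyclops element, and half the question is lost. So I am weighing the options first by how well they protect that positive control.

The distant region is there to drive NIN in the inner root tissues where nodules begin. Both pieces contain the conserved 472-bp core, which makes the short one tempting. But conservation suggests that a sequence matters without showing that it is sufficient. Flanking DNA can carry additional cytokinin-response sites or other supporting elements that align poorly between species, and moving an enhancer next to a promoter in a transgene already changes its context. Nothing stated shows that 1 kb works in this Lotus construct. It might, but weak rescue is a real risk, and the controls would only expose it after the cloning and the four-week wait.

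Two independent mutations would guard against accidentally creating a binding site or leaving residual Cyclops binding. That is useful, although a well-designed disruption of a defined element makes both fairly unlikely, and two mutants in a backbone that cannot nodulate would be equally uninformative. Going from 40 to 60 plants narrows the standard errors by only about 18 percent. Hairy roots vary, but 40 should reveal a substantial loss of either trait provided rescue is reasonably frequent, and extra plants do little if it is close to zero.

The 5-kb piece has its own costs. Cloning is harder, but it evidently fits the time available. Its extra sequence might partly compensate for the mutation, but that would be closer to the native locus, and the matched control carries the same sequence. It cannot guarantee rescue, though it is less likely to omit something essential.

I would pick (b), with the 5-kb piece, one mutation and 40 plants per construct.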